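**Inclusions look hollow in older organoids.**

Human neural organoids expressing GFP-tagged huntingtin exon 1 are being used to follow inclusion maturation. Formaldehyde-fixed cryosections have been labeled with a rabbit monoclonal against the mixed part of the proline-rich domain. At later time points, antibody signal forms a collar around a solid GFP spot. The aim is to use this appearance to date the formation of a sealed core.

**Likely cause.** The collar may be particular to your antibody. GFP establishes that tagged protein occupies the center, but says nothing about whether IgG can get in. Other clones against this domain can label interiors without any retrieval.

**What to do.**

1. Obtain several non-rabbit antibodies against the pure proline repeats. A lone negative clone is weak evidence.
2. Combine each with the rabbit antibody on sections from every age, using dyes separable from GFP. Include nontransgenic organoids, and avoid retrieval so that the differences are preserved.
3. Trace both antibody signals across the middle of every inclusion that either detects. Record ringed, filled or unlabeled for each.

**Reading the result.** When the second antibody stains inside the collar, drop the term "sealed" and report that epitope availability varies from edge to center. When all antibodies stop at the edge, the epitopes could be inaccessible through poor penetration, masked or lost.

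Experience with this behavior is mostly qualitative and comes from other material. Penetration could still be limiting in organoids, so check each time point before using collars as a maturity marker.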